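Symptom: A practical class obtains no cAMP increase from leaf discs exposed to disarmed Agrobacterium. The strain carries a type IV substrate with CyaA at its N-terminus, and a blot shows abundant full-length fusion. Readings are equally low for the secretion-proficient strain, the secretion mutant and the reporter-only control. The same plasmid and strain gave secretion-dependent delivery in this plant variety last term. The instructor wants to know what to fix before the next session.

Action: Troubleshoot the assay in the ordinary way and keep the construct. Reporter placement becomes a suspect when a protein has been tried in just one, unvalidated orientation and gives nothing. In that case, even a strong band leaves the result inconclusive, and the opposite fusion is needed. Here, this exact fusion has already been delivered by this strain into this host, so recloning would not address what has changed.

Start with the cAMP standard curve, and spike a leaf extract with a known amount of cAMP to check recovery. If either check fails, replace the suspect reagents or correct the sample preparation. If both pass, examine the conditions needed for transfer. Prepare fresh acetosyringone, verify the pH of the induction medium, and compare bacterial density, co-cultivation temperature and sampling time with last term's records.

Then restreak from the frozen stock and repeat on healthy leaves, alongside untreated discs, CyaA alone and the mutant. Record the class experiment as a failed run, and resume once the validated fusion again shows secretion dependence.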